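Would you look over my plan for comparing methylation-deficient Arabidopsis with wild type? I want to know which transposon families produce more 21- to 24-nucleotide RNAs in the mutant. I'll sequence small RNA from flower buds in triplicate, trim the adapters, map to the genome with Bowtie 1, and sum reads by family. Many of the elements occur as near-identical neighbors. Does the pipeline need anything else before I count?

Your aligner, Bowtie 1, places each read in one continuous piece, and that settles the matter. Methylation-deficient Arabidopsis is prone to false introns between neighboring repeats when RNA-seq reads go through a spliced aligner such as STAR or HISAT2. In that setting, I would have you screen the junctions with EASTR. Your alignments will contain no junctions, however active the transposons are, so no such screen is needed. Trim and map as planned, handle multimapping reads identically in both genotypes, normalize the libraries, and test the family totals for differences.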